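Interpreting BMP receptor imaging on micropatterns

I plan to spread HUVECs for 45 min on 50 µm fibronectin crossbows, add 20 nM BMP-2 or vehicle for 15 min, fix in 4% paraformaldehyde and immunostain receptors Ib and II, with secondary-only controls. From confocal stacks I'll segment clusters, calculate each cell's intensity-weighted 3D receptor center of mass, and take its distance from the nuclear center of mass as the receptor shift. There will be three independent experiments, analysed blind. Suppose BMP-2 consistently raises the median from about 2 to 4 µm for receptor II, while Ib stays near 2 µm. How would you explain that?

I'll start with what this distance measures. It grows when receptor signal becomes more lopsided relative to the nucleus, so I wonder whether simple scattering could imitate a shift. If clusters spread evenly in all directions, their displacements cancel and the center of mass stays put. Scatter does add sampling noise, though, and because a distance is always positive, that noise inflates the median.

How much would I need? If clusters lie roughly 15 µm from their center, a hundred of similar brightness give a random offset of roughly 1.5 µm. To reach 4 µm by chance alone, the signal would have to be dominated by only ten to fifteen clusters. That seems unlikely for receptor staining across a spread endothelial cell, and it would be obvious in the segmentation. Spreading preferentially toward one side could do it, but that is itself a real redistribution.

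I also wonder whether the nucleus moves, or the cell changes shape, while the receptors stay put. The crossbow constrains the outline, however, and Ib is measured against the nucleus in the same way. A nuclear movement of 2 µm or more should generally alter its distance too, so the steady Ib value argues against this.

I would therefore read the result as a real, BMP-2-induced asymmetric redistribution of receptor II, with no detectable net shift of Ib. The two receptors need not travel together, since only a fraction are in shared complexes. Fifteen minutes is enough for lateral movement and trapping, or endocytic trafficking, and preferential accumulation toward the adhesive, actin-rich arc is a plausible explanation. The distance alone gives neither direction nor mechanism, so I would align the existing stacks by crossbow orientation and plot the displacement vectors and average receptor maps to see where receptor II goes.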